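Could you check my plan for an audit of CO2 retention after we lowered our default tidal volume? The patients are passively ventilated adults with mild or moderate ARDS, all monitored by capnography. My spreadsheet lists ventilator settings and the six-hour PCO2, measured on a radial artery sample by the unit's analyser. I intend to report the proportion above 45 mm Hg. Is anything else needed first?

Count the patients above 45 mm Hg, divide by the number sampled, and give a binomial confidence interval. Hypercapnia gets undercounted when ordinary end-tidal readings stand in for arterial values, because they run roughly 10 mm Hg low in ARDS. That is when a 10-second inspiratory hold and a 4-second expiration help, by bringing the exhaled value slightly above arterial on average. Your PCO2 was measured directly in arterial blood, so there is no gap to close. Use the values as they stand.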